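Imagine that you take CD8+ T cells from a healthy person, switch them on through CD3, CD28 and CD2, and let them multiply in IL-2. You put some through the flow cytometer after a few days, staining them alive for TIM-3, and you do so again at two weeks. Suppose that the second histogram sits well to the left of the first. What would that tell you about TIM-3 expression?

It tells you that less TIM-3 is within reach of an antibody outside the cell. Now break those same cells open. Between day 4 and day 14, the message, measured against 18S, goes up markedly. So does the total protein, measured against actin. Your histogram points the opposite way.

Remember that the antibody cannot cross an intact membrane. Late effectors keep a greater share of their TIM-3 behind that membrane, so you overlook more of it. Other things may contribute too. If the older cells were smaller and had less actin, for instance, that could widen the gap.

So how do you answer the question? You divide each sample in two. You stain the surface of one part, and you immunoblot the other, loading the same number of cells each time. You then express the band per cell and per actin, which exposes any rise produced purely by normalization. Only if total per cell falls too do you say that expression fell. Whenever you compare stages of a culture, make both measurements and report each under its own name.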